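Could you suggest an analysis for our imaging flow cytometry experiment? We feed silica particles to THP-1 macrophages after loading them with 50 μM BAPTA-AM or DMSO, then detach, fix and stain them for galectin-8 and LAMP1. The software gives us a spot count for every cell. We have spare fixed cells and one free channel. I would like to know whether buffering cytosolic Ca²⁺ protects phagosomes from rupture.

The usual analysis compares galectin-8 spot counts, but galectin-8 recruitment can itself require local Ca²⁺ leakage. BAPTA-AM may therefore erase the spots while rupture continues or worsens.

Use your free channel for galectin-3, whose recruitment survives chelation, and make it your damage readout. Start with the spare cells, then run DMSO, BAPTA-AM and equimolar EGTA-AM, a slower chelator, each with and without silica. Choose a particle dose that gives a clear, unsaturated galectin-3 response in DMSO.

Build each spot mask independently, and never gate on galectin-8 first. For each arm, subtract mean galectin-3-positive compartments per cell without silica from the mean with silica. Compare these differences, paired by independent experiment. Report galectin-8 separately, including the fraction of galectin-3-positive compartments carrying it.

The evidence for this dependence comes from bacterial phagosomes, so your co-stain is the test for silica. If galectin-8 falls while galectin-3 holds or rises, suspect failed recruitment. If both fall, confirm protection by measuring release of preloaded dextran. Use dextran for small lesions too, because galectin-3 favours extensive damage.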